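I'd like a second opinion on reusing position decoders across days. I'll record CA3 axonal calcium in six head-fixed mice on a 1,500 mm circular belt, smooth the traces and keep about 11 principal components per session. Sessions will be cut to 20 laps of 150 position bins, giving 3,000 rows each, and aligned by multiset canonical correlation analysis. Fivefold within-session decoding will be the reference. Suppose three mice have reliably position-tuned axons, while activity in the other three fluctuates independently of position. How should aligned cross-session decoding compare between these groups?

The tuned mice should decode well across sessions, approaching their within-session reference, while the untuned mice should stay near chance, a mean absolute circular error of about 375 mm.

Could the alignment manufacture a match by maximising correlation? That would require the number of dimensions to approach the number of independent samples. Here each canonical axis has only 11 weights per session to fit 3,000 rows. Even if smoothing leaves roughly a few hundred independent samples, chance correlations will be modest, and the matched noise won't repeat by position across 20 laps. One linear transformation per session can bring existing position codes into register, but it cannot supply a missing one.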